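Read hastily, an RNA capture experiment with no clear winner says that a small molecule has no preferred target. But a desthiobiotin retrieval tag built into the probe can bring down enough bystanders to bury the winner, probably by clinging weakly to RNA. A tiny handle, with the tag added after crosslinking, avoids much of this.

The general point is that success with a small attachment says little about a larger one.

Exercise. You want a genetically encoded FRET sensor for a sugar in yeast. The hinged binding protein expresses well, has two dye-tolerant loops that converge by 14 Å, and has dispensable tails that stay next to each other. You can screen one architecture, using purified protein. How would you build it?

Solution. The attractive sites have been tested only with small passengers. Bigger ones bring new interactions or obstruct existing ones. Here the dye corresponds to the tiny handle, and each fluorescent protein to the capture tag. The suspected damage is to folding or closure, so loop insertions could make a sound scaffold look useless. An encoded label can't be added afterwards, so placement must provide the remedy.

Use the tails. Neighbouring termini can outperform the most mobile loops, probably helped by changes in fluorophore orientation, although only one scaffold supports that ranking. Build all 25 terminal fusions from five donors and five acceptors, including circular permutants. Record spectra with and without sugar, and look for reproducible, opposing changes in the two peaks.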